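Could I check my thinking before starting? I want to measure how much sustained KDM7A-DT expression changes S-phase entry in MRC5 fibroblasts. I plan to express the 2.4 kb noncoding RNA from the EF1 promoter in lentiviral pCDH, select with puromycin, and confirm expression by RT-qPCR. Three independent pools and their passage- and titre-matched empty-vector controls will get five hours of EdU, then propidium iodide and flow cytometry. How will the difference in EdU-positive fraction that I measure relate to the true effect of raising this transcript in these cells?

My first question is whether an empty vector misses some general cost of making a long RNA. Double-stranded RNA can activate PKR and interferon signalling, which would slow fibroblasts. But that requires substantial duplex, from long inverted repeats or an abundant antisense partner, and length alone does not supply it. A capped, polyadenylated polymerase II transcript with a 2.4 kb insert is ordinary for a cell, and fibroblasts routinely keep dividing while expressing inserts this size from EF1. To matter, the burden would have to keep an appreciable share of cells out of S phase well after selection, which seems unlikely from a few integrated copies. Transduction and puromycin stress are shared with the matched controls.

I also wonder whether growing the pools could erase an effect, since low expressers would gain ground if the RNA slows division. That could become substantial over many passages. With an assay soon after selection and RT-qPCR on cells from the same passage, I would expect it to be modest, and the measured expression would describe the population actually tested.

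Then there is the pulse. Five hours labels cells already in S phase plus those entering during that time. It would hide a difference if labelling approached saturation, but MRC5 cells take roughly a day or more to cycle, so there is room to move either way. A marked lengthening of S phase could inflate the fraction, but should show up as dimmer EdU and an altered propidium iodide profile.

I therefore expect your difference to be a fair estimate, in direction and approximate size, of how sustained expression of this construct changes the fraction of cells replicating DNA. Go ahead as planned, and report it as the change in five-hour EdU-positive fraction at the measured level of overexpression. Fewer labelled cells with a larger G1 population would indicate reduced S-phase entry, and the reverse would indicate increased entry.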